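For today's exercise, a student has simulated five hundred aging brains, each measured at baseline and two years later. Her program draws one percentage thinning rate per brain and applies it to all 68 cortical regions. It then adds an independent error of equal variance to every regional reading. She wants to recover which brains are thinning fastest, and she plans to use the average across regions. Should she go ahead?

She should. With real adults, we would hesitate to promise much, because regions thin at partly different rates, and averaging loses true slope variance about as fast as it loses noise. But look at her program. Each brain has one rate everywhere, so the average preserves every true difference between brains. Meanwhile, averaging 68 independent, equally variable errors divides the error variance by 68. The mean really is her most reliable measure. She can average the regional percentage changes, divide by two years, and rank the brains.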